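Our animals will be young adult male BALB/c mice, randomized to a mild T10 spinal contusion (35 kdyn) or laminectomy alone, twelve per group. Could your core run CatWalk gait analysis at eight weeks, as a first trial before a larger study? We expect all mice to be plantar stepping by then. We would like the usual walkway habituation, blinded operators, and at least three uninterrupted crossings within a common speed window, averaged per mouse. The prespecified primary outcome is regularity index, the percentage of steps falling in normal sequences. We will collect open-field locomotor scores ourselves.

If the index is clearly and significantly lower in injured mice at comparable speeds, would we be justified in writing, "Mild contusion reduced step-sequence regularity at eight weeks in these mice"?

Regularity index is meaningful when animals take weight-bearing steps that leave identifiable prints, so the first concern is whether injured mice will still do so. Dragged or dorsally placed paws can register poorly, making the score partly a measure of print detection. Plantar stepping is a reasonable expectation eight weeks after a 35 kdyn contusion, however, and the planned open-field scores will show whether it was achieved. An occasional omitted or extra step in a stepping animal is part of the irregularity being measured.

Speed and hesitation can also alter footfall order. Habituation, uninterrupted crossings and a common speed window address these, and the claim is explicitly conditional on comparable speeds. Laminectomy controls account for the surgery, while randomization and blinding protect allocation and print classification. Averaging per mouse correctly makes the animal the unit of analysis.

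Sensitivity deserves thought because the index sits near its ceiling in healthy animals, and mildly injured mice may recover to that ceiling despite other deficits. Three crossings also provide a limited number of step cycles. Both could conceal an effect and would complicate a null result, but neither would create the clear, significant reduction specified here. With one prespecified primary outcome, selection from CatWalk's many parameters is not a concern either.

That leaves the reach of the wording. A lower index would not identify the damaged pathways or establish a general loss of coordination, and twelve mice per group may estimate the effect size only loosely. The proposed sentence depends on none of these. It names the quantity measured, the time point and the animals tested, and the randomized comparison supports its causal verb.

Given that result, the sentence would be justified as written, and the trial should go ahead as planned.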